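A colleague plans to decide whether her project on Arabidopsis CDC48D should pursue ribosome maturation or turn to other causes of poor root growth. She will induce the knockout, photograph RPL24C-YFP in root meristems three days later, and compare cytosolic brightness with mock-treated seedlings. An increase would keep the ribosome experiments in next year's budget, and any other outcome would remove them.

This rule would cancel the ribosome work by mistake. Cytosolic RPL24C-YFP is bright beforehand and fades after CDC48D knockout, even though the native protein accumulates in cytosolic 60S fractions from knockout callus. She should image the normally nuclear YFP-NOG1-1, verify the knockout, and score background-subtracted cytosolic gain across several roots against age-matched mocks at identical settings. That reports the block indirectly, while mass spectrometry of 60S fractions supplies evidence on RPL24C itself. The budget decision should rest on those two measurements.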